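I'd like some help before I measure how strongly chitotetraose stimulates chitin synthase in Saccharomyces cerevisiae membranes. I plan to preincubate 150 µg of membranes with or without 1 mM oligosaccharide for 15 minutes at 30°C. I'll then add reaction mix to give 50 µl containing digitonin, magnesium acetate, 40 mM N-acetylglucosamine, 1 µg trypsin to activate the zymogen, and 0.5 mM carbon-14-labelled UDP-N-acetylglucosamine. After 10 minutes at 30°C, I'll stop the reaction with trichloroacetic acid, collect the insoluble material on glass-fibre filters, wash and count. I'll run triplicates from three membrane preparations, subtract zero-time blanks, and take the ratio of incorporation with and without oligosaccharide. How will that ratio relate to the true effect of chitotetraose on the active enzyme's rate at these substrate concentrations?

Your filters count labelled GlcNAc in chains long enough to be acid-insoluble. Chitotetraose is unlabelled and soluble, and free UDP-GlcNAc washes through, so the oligosaccharide gives no signal itself. If it did nothing to the enzyme, you would expect a ratio of one, unless it changed how much enzyme survived or how much product was retained.

Survival matters because trypsin is present throughout, and a bound sugar might protect the synthase from overdigestion. To fake even a 25% stimulation, however, the control would have to lose about a fifth of its activity averaged over the assay, and chitotetraose would have to prevent nearly all of that loss. Ten minutes at 1:150 trypsin to protein is a mild activating treatment, and both arms already contain substrate and 40 mM GlcNAc as potential stabilisers. Substantial extra protection is unlikely.

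Retention could change if chitotetraose primed short, soluble products or diverted endogenous chitinase from nascent chitin. Either would have to affect a sizeable share of the label. The synthase is processive, its chains become insoluble after only a few more residues, and yeast chitinase prefers more acidic conditions than a usual synthase assay, so I would expect both effects to be small.

Your ratio should therefore be a fair estimate of the true effect on the rate of chitin synthesis. It measures stimulation on top of 40 mM GlcNAc, itself an activator, so it may be modest. Keep incorporation below roughly 10 to 15% of the substrate so that depletion does not compress it.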